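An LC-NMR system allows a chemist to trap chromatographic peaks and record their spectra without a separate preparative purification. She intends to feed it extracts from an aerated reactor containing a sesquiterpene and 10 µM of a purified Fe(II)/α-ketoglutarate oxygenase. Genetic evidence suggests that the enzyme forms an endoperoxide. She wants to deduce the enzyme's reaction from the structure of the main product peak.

The usual recipe adds 100 µM Fe(II), but 10 µM of single-site enzyme leaves at least 90 µM outside its active sites. That surplus, kept reduced by ascorbate, can rearrange a released endoperoxide. Rearrangement conserves mass, and NMR describes whichever isomer survives.

It follows that the main reaction should rely on copurified metal, with iron added only in parallel. Quench both without acid and, if equal-mass peaks trade places, trap the unsupplemented product. This mechanism is largely inferred, so test that product with Fe(II) and ascorbate without enzyme.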